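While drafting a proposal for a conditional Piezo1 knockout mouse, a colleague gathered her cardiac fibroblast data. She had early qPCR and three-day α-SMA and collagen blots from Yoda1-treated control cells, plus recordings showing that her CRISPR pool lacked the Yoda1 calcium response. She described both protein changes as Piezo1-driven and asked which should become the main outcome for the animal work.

She cannot choose yet, because neither protein has been measured in cells lacking the channel. Her recordings establish that acute calcium entry needs Piezo1, but over three days the compound might reach these proteins another way, even if calcium normally regulates them. She may well be right, as deletion often prevents Yoda1 effects out to four days. It can also blunt early transcripts while only partly reversing later proteins. Support for that second outcome is thin and the literature is inconsistent, so her own fibroblasts must decide.

I would ask for at least three independent experiments with the pool and scrambled-guide cells handled together. Each should cover several doses, early RNA and both late proteins, with a vehicle sample per genotype and time. She should compare resting levels too. A tidy dose curve cannot replace the knockout comparison.

To keep the results interpretable, she should genotype the pool, use early passages, and reconfirm at each one that calcium stays flat up to the maximum dose. ATP should still evoke calcium, and an unrelated inducer such as TGF-β should still raise the markers.

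The choice then rests on one quantity per endpoint, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). A fully dependent response scores zero, and an independent one scores one. She should give its uncertainty, which grows as the control response shrinks, and test genotype by treatment with experiment as the matching factor. An siRNA experiment would provide independent confirmation, and an intracellular chelator would test calcium's role in the early transcripts.

The better outcome measure is the protein with strong induction in controls and low R, and the proposal should claim only the share that deletion removes. Anything left needs validated null clones before she calls it off-target, since some pooled cells may retain Piezo1. Whether mechanical load in the heart behaves like Yoda1 remains a question for the mice.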